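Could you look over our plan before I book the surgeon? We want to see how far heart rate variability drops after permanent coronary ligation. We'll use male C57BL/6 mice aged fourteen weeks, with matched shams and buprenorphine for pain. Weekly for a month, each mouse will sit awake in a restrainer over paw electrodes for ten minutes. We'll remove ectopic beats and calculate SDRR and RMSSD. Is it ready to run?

You are counting on a number going down, so I'd want to know how high it is before you operate. Any response shrinks from view when the act of measuring has already driven the subject most of the way in the same direction.

Restraint seems to do that to C57BL/6 mice. Their hearts beat fast and very evenly in the holder, probably because sympathetic input dominates, and a large infarct may hardly move either index. Your shams would resemble your infarcted mice, and you could report preserved autonomic function when it was actually impaired.

So hold the booking until you have picked a strain by its variability in that holder. C57BL/6 × 129/Sv F1 hybrids can have three to four times the baseline, and lose 60–80% of it after infarction. Other labs get mixed results, so test it yourself. Acclimatise a few B6129SF1/J and C57BL/6 mice as planned, and record for ten minutes. The hybrids should be severalfold higher, and that advantage should vanish ten minutes after intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg). If so, use hybrids and power for a more modest fall than I quoted. Half or more may die, so order about 2.5 males per infarcted survivor.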